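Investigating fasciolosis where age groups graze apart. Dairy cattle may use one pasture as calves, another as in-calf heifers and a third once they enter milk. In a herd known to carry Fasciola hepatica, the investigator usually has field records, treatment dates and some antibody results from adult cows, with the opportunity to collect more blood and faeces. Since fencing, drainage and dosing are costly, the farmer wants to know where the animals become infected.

Antibodies in an untreated cow may reflect an infection acquired years earlier. Cattle lose most flukes within two years, but a few survivors can apparently keep many cows seropositive at four years of age and beyond. The familiar loss of antibodies within about six months applies after effective treatment. A largely positive group of old cows therefore does not, by itself, incriminate its present pasture.

Begin by reconstructing each cohort's grazing and dosing, including dry periods. Any untreated exposure remains a candidate source.

Before turnout, bleed animals entering their second grazing season, first-lactation cows and the oldest cows. Ask for numerical results, usually S/P% = 100 × corrected sample optical density / corrected positive-control optical density. Test the cows' faeces for coproantigen or eggs, which reveal live flukes without dating their arrival.

Next, plot antibody level against age. Low or moderate values that fall with age, with few or no eggs, suggest persistence. Uniformly high values in old cows, strong coproantigen and several shedders suggest reinfection. No validated threshold divides the two.

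Test that reading by following seronegative animals on the suspect pasture. Repeat serology at housing, leaving faecal tests until winter or spring, since antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer. Seroconversion implicates the pasture once dry-cow grazing and other exposures are excluded. Continued negatives show low risk for those seasons only, so repeat after unusually wet years. Failure to find snails proves little.

Where only heifers become infected, direct treatment and grazing changes at them. Include cows where adults are reinfected, and follow the bulk milk antibody trend.

Persistence has been inferred from grazing histories in few herds in a temperate climate. Neither maximum fluke lifespan nor the share of cows remaining positive is established, which makes the follow-up on each farm valuable.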